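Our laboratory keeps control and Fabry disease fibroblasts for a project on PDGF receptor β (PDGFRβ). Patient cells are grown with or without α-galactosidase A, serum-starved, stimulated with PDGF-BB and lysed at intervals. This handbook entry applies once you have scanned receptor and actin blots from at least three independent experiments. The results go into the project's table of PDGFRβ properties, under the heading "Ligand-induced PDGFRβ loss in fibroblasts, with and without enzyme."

1. Match the assay to the claim. General conclusions about degradation or treatment require receptors with different entry routes in the relevant differentiated cells, because a storage defect can affect only some cargo. This table reports only PDGFRβ in fibroblasts, which is exactly what you measured, so proceed with the ordinary single-receptor analysis.
2. Quantify unsaturated bands and subtract background, because saturated signals understate receptor loss.
3. Divide each PDGFRβ value by actin from the same lane to correct for loading.
4. Divide that ratio by the same group's time-zero ratio and multiply by 100. This keeps differences in starting abundance from looking like differences in loss.
5. Confirm that control cells clearly lose receptor. If they do not, check the ligand and timing, since a failed stimulation makes the groups look alike.
6. Compare patient with control cells, then treated with untreated cells. Use independent experiments as replicates, because repeated lanes reflect only technical variation.
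7. Enter the percentages and their uncertainty under the existing heading, which already states what the data support.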